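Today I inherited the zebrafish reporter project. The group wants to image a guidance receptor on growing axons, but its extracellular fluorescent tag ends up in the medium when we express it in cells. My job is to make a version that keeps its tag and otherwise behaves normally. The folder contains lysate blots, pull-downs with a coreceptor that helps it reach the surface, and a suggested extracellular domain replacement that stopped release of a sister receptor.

I cannot assume that the sister receptor's fix will carry over. Fly Robo3 is the warning I have in mind. Give it the Frazzled domains that make Robo1 uncleavable, and in culture it goes on being cut while losing detectable association with RPTP69d, which helps put it on the surface. That is just one construct from another species, so I must test ours directly. Still, the equivalent outcome would give me a reporter that loses its label and also misreports where the receptor lives.

My first task is to find where our protein is cut. I will add a distinct cytoplasmic tag, follow both ends in cells and medium, and purify the membrane-bound fragment to identify its new terminus by mass spectrometry. I will also inhibit and knock down the sister receptor's protease to see whether it matters here.

Next I will build a handful of short deletions and same-length replacements around that position. I want to keep the native domains, and I should not assume that the stretch next to the membrane is dispensable for coreceptor contact.

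With expression matched to the unmodified reporter, I will divide the cytoplasmic fragment signal by the combined fragment and intact signals. A useful variant must clearly lower this fraction and put less ectodomain into the medium.

Then comes the check that decides whether the images will mean anything. Each resistant variant has to pull down the coreceptor as well as its ligand. I will also measure detergent-free ectodomain staining divided by total cytoplasmic-tag signal, with and without extra coreceptor, and require the normal increase. A bright cell outline cannot establish that.

I will make fish only from variants that clear every test, then blot their neural tissue for cleavage. If none qualifies, I cannot explain any altered localization by tag retention or blocked shedding alone.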